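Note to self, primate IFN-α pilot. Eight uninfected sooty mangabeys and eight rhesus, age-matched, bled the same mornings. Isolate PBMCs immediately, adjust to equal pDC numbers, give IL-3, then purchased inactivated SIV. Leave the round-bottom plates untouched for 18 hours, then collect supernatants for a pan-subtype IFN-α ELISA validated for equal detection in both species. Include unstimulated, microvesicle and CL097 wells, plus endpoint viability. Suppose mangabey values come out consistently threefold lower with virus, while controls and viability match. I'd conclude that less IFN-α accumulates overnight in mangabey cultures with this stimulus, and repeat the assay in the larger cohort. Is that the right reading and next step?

Equal pDC numbers do not make the two sets of wells identical. If pDC frequency differs between species, the wells will contain different numbers of other cells, which can bind virus, consume interferon or influence its release. The pDCs themselves may also differ in how readily they take up SIV. Matching CL097 responses show that both cultures can respond to a small TLR7/8 agonist, but that compound bypasses virion uptake. These possibilities would matter for a claim that each mangabey pDC is intrinsically less responsive. Your claim concerns accumulation in cultures, so they are possible explanations of the result and leave it standing.

IFN-α is also a family of proteins whose sequences and proportions can differ between species, and an assay favouring rhesus forms could manufacture a threefold gap. A pan-subtype ELISA validated for equal detection addresses that directly. Production varies over time too, and a single harvest cannot distinguish a smaller response from a delayed one or from faster consumption. Saying that less accumulates overnight commits you to none of these. Likewise, another viral strain or preparation might behave differently, but you have limited the statement to this stimulus.

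The remaining sources of variation are well covered. Bleeding on the same mornings and isolating immediately prevent collection time and storage from tracking species, while age matching and uninfected donors remove two obvious differences between animals. Microvesicle wells account for cellular material accompanying the virus, and matching viability argues against mangabey cells simply dying sooner. Individual responses can vary widely, but a consistent difference across eight animals per group is unlikely to come from one unusual donor. Estimating that spread more precisely is what the larger cohort is for.

Your reading would be supported as worded, and none of the open mechanistic questions needs answering before replication. Repeat the assay in the larger cohort as planned.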